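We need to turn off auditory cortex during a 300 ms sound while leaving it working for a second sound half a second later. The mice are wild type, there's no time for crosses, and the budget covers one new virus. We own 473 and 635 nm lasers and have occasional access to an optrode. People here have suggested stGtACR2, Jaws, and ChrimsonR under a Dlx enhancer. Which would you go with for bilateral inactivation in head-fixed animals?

I'd go with stGtACR2 under a CaMKII promoter, driven by your 473 nm laser. It needs no Cre, silences excitatory cells directly at low power, and should wear off in time for your second sound.

Use AAV1 or AAV9 at a few times 10^12 vg/ml, injecting about 150 nl at each of two or three sites per hemisphere, roughly 500 µm deep. Wait three to four weeks. Auditory cortex is large and blue light penetrates poorly, so illuminate a 1.5 to 2 mm spot through a window or cleared skull on each side, starting at 2 to 5 mW per side.

Turn on continuous light 50 to 100 ms before the first sound, since stGtACR2 can trigger a brief burst of axonal spikes at onset. Hold it through the sound, then ramp down over 100 ms to soften rebound. Use light on about 25% of trials, with a blue masking flash on all of them, and keep any mechanical shutter out of earshot because mice can use the click as a cue.

Spend your optrode time on one or two pilot mice before injecting the rest. Play the actual sound pair and find the lowest power that suppresses the first response in deep layers. Then compare the second response with both no-light trials and the second sound played alone, because silencing the first response also removes some adaptation. In behavior, include sessions with the light aimed away from auditory cortex as a control.

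Dlx-ChrimsonR is the better choice if depth and coverage matter most, as red light reaches further and interneurons spread the suppression. However, strong interneuron drive, including fast pulse trains, can leave cortex suppressed for hundreds of milliseconds, which puts your second sound at risk. If you choose it, use the optrode to find the lowest pulse rate that silences the first response, starting around 10 Hz, though sound-driven firing may need more. Jaws ranks last because it needs more light, often silences incompletely, and tends to cause rebound.

If recovery with stGtACR2 is too slow, lower the power first, then lengthen the gap if the task allows.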